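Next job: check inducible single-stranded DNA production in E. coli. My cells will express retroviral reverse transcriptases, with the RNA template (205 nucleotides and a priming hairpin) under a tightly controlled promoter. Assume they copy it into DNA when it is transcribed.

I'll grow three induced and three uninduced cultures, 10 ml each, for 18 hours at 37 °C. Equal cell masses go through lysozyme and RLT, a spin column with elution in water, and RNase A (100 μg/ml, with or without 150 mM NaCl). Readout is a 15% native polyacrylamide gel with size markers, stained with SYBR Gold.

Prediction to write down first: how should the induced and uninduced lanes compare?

Your induced cells will contain both the template RNA and its DNA copy, and SYBR Gold stains both, so the first question is whether leftover RNA could pass for product. It would have to survive as a fairly long, discrete species. RNase A at 100 μg/ml is a heavy treatment, and in low salt it also attacks duplex RNA and RNA in hybrids. With 150 mM NaCl, the priming hairpin or hybridized stretches may be partly protected, but a nearly intact transcript is unlikely to survive the salt-free digest. That makes the salt-free lane your cleaner test.

Recovery is the other consideration, since RLT and spin columns are usually used for RNA. With the usual alcohol addition, though, silica also binds single-stranded DNA of this length. Some loss is likely, but it would have to be severe to defeat such a sensitive stain.

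I would write down that all three induced cultures should show a discrete RNase-resistant band, consistent with roughly 205 nucleotides of DNA, which is absent or much fainter in the uninduced cultures. With salt, the product may run more slowly or broadly because some RNA remains attached. Both groups may share material near the wells and small digestion fragments. Expect only approximate agreement with the markers, since folded single strands migrate anomalously on native gels. Loss of the band after DNase treatment of an aliquot would confirm that it is DNA.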